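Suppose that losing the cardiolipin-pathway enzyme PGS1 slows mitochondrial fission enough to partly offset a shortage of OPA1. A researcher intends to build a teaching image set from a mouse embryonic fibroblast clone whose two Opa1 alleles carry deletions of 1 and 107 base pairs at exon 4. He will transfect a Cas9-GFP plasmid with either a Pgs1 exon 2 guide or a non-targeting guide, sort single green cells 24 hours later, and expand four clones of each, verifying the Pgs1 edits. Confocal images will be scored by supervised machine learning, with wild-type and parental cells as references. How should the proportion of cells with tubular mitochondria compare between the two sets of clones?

Let's start with the balance that sets shape. A shortage of OPA1 slows fusion, so fission wins and mitochondria fragment. If we slow fission too, tubules can persist, provided some fusion remains. Both deletions would shift the reading frame within coding sequence, but exon 4 is alternatively spliced, so transcripts skipping it offer a route to residual protein. That fits the shortage we've been asked to assume.

Could the second round of editing restore Opa1 and fool us? Neither guide directs Cas9 there. The 107 missing bases have no intact allele to be copied from, and the single-base deletion would need a rare compensating mutation. To mimic rescue, that would have to happen in several independent Pgs1 clones while sparing the controls. Even rare revertants already in the parental culture would be sorted into both sets, so we can dismiss this explanation.

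What else does the handling do? Transfection and sorting can stress cells and fragment mitochondria, but both sets go through them, and expansion allows weeks for recovery while the Cas9-GFP plasmid dilutes away. The mitochondrial label isn't specified. A dye that depends on membrane potential could stain these mutants dimly and make continuous tubules look broken, but it would have to lose much of the network to conceal a rescue. That would be apparent in the images, and a marker such as TOM20 avoids it.

So we expect a higher proportion of cells with tubular mitochondria in the verified Pgs1 knockout clones. The non-targeting clones should remain mostly fragmented, like their parent, while the Pgs1 clones should shift towards wild type, probably incompletely and with some variation among the four. For teaching, we can label this a partial rescue of shape through slower fission, without implying that OPA1 or respiration has recovered.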